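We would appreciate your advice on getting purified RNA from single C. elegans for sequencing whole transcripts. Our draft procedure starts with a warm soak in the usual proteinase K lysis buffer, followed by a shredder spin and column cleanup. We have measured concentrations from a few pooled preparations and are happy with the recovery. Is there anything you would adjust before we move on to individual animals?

Remove the soak and bead-mill intact worms instead. Predigestion can substantially degrade RNA while recovery still looks good, and neither shredding nor cleanup reverses that. Milling alone gives a similar yield with far better integrity.

As a starting point, place each worm in 350 µL of RLT with 1% beta-mercaptoethanol and a 5 mm steel bead. Mill immediately, unheated, for two 2-minute runs at 20–30 Hz, then purify by RNeasy. Integrity is less certain for individuals, so first confirm an RNA Quality Number of at least 8 on pools, and later check each worm's cDNA lengths.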